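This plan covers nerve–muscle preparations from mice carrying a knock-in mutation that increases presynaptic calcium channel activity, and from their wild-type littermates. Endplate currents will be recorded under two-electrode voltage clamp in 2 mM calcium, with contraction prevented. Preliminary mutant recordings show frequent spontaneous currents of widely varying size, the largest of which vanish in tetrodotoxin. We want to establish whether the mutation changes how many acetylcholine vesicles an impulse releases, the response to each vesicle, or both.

Quantal size will be measured from evoked currents under conditions of rare release. Dividing by the mean spontaneous current would assume that every event is one vesicle. At hyperexcitable synapses, events can remain inflated after tetrodotoxin or calcium removal eliminates the largest, which would make increased release look like larger quanta. The evidence for this is indirect and comes from flies, so we will test it in our mice.

1. We will record the mean evoked current, I, in 2 mM calcium.
2. With tetrodotoxin absent, we will lower calcium until about 80% of stimuli fail. Each genotype will have its own titration, because a concentration that nearly silences wild-type terminals may leave mutants releasing several vesicles. At this failure rate, Poisson statistics predict that about 90% of successes are single quanta.
3. We will apply several hundred stimuli, well above nerve threshold, to obtain about 100 successes at the expected latency.
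4. Quantal size, q, will be the center of the first histogram peak above the failures. We will not average the successes, since some are multiples.
5. Low-calcium quantal content will be m_low = ln(trials/failures), reported for that saline only.
6. Working quantal content will be m = I/q. Holding potential will be identical in both salines. With adequate clamp, no correction for nonlinear summation is needed.

For validation, a further calcium reduction should increase failures and thin out large responses without moving the first peak. The mean low-calcium current, counting failures as zero, divided by m_low should be close to q. An excess will be flagged as possible non-independent release.

We will interpret enlarged mutant minis alongside a wild-type-sized first peak as favoring multivesicular spontaneous release. A persistently shifted peak will suggest larger quanta. If minis and the first peak agree within a genotype, the conventional ratio will be accepted for it.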